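Can two experiments agree and both be wrong? Silencing a fly gene and cutting it in body cells can both produce sick adults, although flies inheriting no working copy are healthy. Possibly each treatment does its own incidental harm. Agreement means little when both tests use an easily fooled readout.

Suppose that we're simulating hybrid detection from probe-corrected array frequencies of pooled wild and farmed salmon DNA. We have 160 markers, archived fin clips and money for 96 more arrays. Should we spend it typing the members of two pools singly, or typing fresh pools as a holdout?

Ask which choice could contradict us, because reusing a readout preserves its errors. Fresh pools resemble the second batch of sick flies, while individual genotypes resemble the inherited mutant. Here, though, one artefact simply recurs. Pools can inflate Fst despite correction, possibly by missing rare alleles, so a holdout would endorse exaggerated power.

Type the fish singly, and compare their individual and pooled Fst against one reference population. Before simulating, move pooled frequencies of zero and one inward by 0.025. Then redraw every pooled frequency from a beta distribution centred on it, with concentration 200, keeping the first draw nearer the other population. Lower that concentration until panel Fst falls by at least the gap you measured.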